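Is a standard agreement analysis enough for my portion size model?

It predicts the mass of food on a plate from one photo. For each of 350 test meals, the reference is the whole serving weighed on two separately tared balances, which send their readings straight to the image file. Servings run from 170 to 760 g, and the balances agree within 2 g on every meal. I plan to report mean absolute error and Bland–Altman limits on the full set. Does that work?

Yes, go ahead with that analysis.

These statistics can mislead when references are assembled from recorded ingredient weights. One grossly mistyped component then carries into the totals, and a handful of bad labels can make a good model look erratic. Such data call for an ingredient audit, with scores given before and after correction.

Your references are direct weighings, captured electronically and confirmed by a second balance for every meal. Their whole range is plausible too. There is no ingredient sum to go wrong and no reason to build a second set of labels, so a single evaluation will do.

For each meal, let d be predicted mass minus weighed mass. Mean absolute error is mean(|d|), and multiplying it by 100 and dividing by the mean weighed mass gives percentage error. Report mean(d) as the bias and mean(d) ± 1.96 × SD(d) as the limits. Plot d against the average of the two values to see whether scatter grows with portion size. If a few meals are badly predicted, keep them in, because they are part of your model's performance.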